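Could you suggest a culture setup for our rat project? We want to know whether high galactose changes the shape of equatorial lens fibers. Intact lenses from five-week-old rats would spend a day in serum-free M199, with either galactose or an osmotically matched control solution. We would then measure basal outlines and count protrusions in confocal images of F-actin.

Settle the control medium first. In young mouse lenses, a serum-free day costs equatorial fibers their hexagonal bases and adds protrusions. FGF2 at 1 ng/mL suppresses protrusions, normal ones included, while 5–25 ng/mL also packs the tips more tightly, so avoid explant-level doses.

The rat dose isn't established. Culture a few lenses at 0, 1 and 5 ng/mL, and stain them with phalloidin beside freshly fixed ones. Score both the fulcrum-anchored fibers and the just-detached fibers blind. Use the lowest dose that best matches fresh tissue in both arms of your galactose experiment.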